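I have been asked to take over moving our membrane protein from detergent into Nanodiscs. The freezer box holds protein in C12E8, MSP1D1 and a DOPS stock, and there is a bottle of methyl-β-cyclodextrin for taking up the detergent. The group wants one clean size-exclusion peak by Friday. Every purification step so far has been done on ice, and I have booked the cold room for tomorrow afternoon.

Thinking it through, I should assemble this warm. DOPS stays fluid on ice, but fluidity is not enough. Cyclodextrin takes detergent quickly, and cold lipid probably exchanges too slowly to follow, so I would get fewer, less uniform discs. I cannot count on extra hours to fix that. I will prewarm for 5 minutes at 30 °C, mix in one mole of cyclodextrin per mole of detergent, allow 10–15 minutes, and only then chill. The evidence on temperature comes from empty discs, so I will check my own peak width and activity.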